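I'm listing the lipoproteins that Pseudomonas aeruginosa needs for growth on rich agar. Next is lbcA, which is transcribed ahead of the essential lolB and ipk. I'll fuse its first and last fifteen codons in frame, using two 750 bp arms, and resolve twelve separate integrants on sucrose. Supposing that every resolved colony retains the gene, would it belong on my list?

Lopsided arms can favour a return to wild type, but yours are equal.

What troubles me is resting a claim of necessity on one alteration, with no test of what it should spare. Two activities that rely on the same structure disappear together, and the one you had in mind looks more important than it is. HIV integrase mutants made to lose RNA binding also lose binding to the host protein INI1, so their defects can't be assigned to RNA alone.

Your shared structure is DNA that encodes LbcA and may also promote or stabilise the lolB-ipk message. Lethality from the latter loss would put a false entry on your list.

Leave it off. Although an in-frame lbcA deletion can be unrecoverable, an aacC1 replacement is viable when transcribed with the operon, and only then. The cassette's promoter probably keeps the essential genes running, but expression evidence is lacking. Make that allele, with promoter and without terminator, leaving lolB's ribosome-binding site and start codon intact. Resolve on sucrose plus gentamicin. Because single crossovers also resist gentamicin, confirm loss of the vector and all intact lbcA, then score growth with the cassette still in place.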